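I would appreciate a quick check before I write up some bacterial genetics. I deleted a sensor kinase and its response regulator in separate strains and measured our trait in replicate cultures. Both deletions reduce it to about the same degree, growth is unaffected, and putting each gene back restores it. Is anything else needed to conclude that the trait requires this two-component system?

Yes, delete both genes in one strain. Each current mutant keeps a partnerless protein that could itself cause the defect, and complementation would also fix that by reuniting the pair. How often this happens is unknown, so test it directly.

Assay an unmarked, in-frame double deletion beside the wild type and both singles. A defect rescued by restoring both genes means that normal trait levels require the system. If the double's confidence interval rules out a meaningful defect, the system is dispensable under your conditions, whatever the singles show.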